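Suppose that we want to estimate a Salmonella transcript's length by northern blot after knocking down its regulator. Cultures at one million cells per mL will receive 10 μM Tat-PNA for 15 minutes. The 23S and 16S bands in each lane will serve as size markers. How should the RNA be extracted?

Notice that the ruler comes from the treated sample itself. An internal standard undergoes both treatment and preparation, and the combination can distort it even when neither does so alone.

Our standards have such a weakness. After Tat-PNA exposure, hot formamide lysis substantially changes the apparent sizes of both rRNAs, for unknown reasons, and column cleanup fails to restore them. A length read against them could be wrong, in a direction we cannot assume.

We therefore choose lysozyme, which gives normal bands with the same columns. Incubate stabilised cells for five minutes at room temperature with 0.5 mg/mL enzyme in TE, pH 8.0. Add 3.5 volumes of RLT, bring ethanol to 60%, and purify on miRNeasy columns. Before blotting, confirm that rRNA from cells given each intact conjugate aligns with untreated rRNA. A trial using free Tat or another carrier can miss the fault.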